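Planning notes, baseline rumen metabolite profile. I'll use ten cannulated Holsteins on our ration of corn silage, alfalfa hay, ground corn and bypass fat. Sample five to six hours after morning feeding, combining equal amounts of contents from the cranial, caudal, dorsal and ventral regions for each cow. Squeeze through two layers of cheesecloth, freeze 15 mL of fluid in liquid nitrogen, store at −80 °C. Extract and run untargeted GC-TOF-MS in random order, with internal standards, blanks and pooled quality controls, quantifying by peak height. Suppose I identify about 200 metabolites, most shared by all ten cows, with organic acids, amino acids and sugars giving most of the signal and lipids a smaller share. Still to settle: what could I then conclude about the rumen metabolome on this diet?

Starting in the cow, I have good spatial coverage from four regions, but then I squeeze the contents and discard most of the dry matter. Dissolved acids, sugars and amino acids pass through the cloth, along with fine particles and free microbes. Larger feed fragments stay behind with their attached microbes, which make up most of the microbial mass.

Would that loss be selective enough to matter? For lipids, I think so. Long-chain fatty acids adsorb to feed particles, and bypass fat is designed to remain insoluble in the rumen. At roughly 5% fat in dry matter and 12 to 15% dry matter, whole contents would hold around 6 to 8 g of lipid per kilogram. That rivals the volatile fatty acids and probably exceeds free sugars and amino acids several times over. Fines will carry some through, but I could lose enough to change the ranking of classes.

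Freezing should preserve what I collect, although thawing will release some microbial contents. Extraction and detection then select again. A typical polar extraction recovers fat poorly, drying and the solvent delay lose much of the acetate, propionate and butyrate, and intact complex lipids largely escape routine GC analysis. Finally, peak height depends on derivatisation, fragmentation and peak shape, so share of signal is not share of mass. My pooled controls can show stability without revealing any of these losses.

I could conclude that these cows share about 200 detectable metabolites, or most of them, in strained rumen fluid five to six hours after this ration. That is a useful baseline, but I couldn't conclude that lipids are minor in the rumen or that sugars and amino acids dominate it. For that wider picture, I'd weigh and extract both fluid and retained solids, quantify their long-chain fatty acids against standards, and assay volatile fatty acids separately.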